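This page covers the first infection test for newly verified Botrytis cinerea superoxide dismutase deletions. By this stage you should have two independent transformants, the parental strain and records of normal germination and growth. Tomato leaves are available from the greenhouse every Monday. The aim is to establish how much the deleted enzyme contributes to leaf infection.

1. Infect attached bean, Arabidopsis and Nicotiana benthamiana in parallel with tomato, because cut tomato leaves alone can make impaired strains look nearly normal.

2. Test strain × host in a lesion model including both main effects, run and plant. Where supported, give host-specific effects, since averaging hides differences.

3. Compare mutant/parent lesion ratios on burst-impaired and ordinary Arabidopsis, because the parent benefits too. Divide the first by the second; an interval above one supports preferential rescue.

4. Pilot new cultivars, because the host ranking has little independent support.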